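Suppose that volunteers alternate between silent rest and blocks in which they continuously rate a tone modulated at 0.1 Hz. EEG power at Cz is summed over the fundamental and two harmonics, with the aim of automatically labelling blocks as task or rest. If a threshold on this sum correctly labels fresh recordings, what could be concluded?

The sum pools several sources, and such totals flatter whichever source they are named after. An image alignment score, for example, overstates the software's error when it includes the mistakes of the person marking landmarks. Here, rating can add harmonic peaks, so a claim about hearing would call for transient removal and the fundamental alone, unless the harmonics persisted without rating.

That error, however, requires assigning the total to one contributor. These labels separate the whole task, listening and rating together, from rest. Activity caused by rating is perfectly good evidence that a task block is under way.

Keep the harmonic sum and apply the threshold as planned. The result would show that it distinguishes these task blocks from rest.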